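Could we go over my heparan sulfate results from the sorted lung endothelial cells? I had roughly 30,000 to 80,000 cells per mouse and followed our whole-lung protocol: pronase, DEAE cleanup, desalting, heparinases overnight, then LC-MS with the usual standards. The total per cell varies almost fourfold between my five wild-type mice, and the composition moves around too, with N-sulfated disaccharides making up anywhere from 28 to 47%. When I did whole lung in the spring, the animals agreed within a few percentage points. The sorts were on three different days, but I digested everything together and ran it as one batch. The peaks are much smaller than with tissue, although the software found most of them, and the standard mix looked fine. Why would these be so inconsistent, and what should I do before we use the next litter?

Most likely you are below what the whole-lung protocol can measure reliably. That many cells probably yield only a few nanograms of heparan sulfate or less, so losses on DEAE and desalting become large and variable. Small peaks also integrate badly, and each missed one shifts every percentage. A good standard mix at the usual concentration tests neither problem.

Next I would suspect the sort day. Tissue dissociation can strip surface proteoglycans, and viability, purity and actual recovery all vary, so sorter counts can mislead. Background from serum, BSA or any heparin used in perfusion comes third, with heparin particularly inflating the trisulfated disaccharide. If you spike with ΔUA,2S-GlcNCOEt,6S as internal standard, it can also add background to the closely related ΔUA,2S-GlcNAc,6S. The spike stays constant as input falls, so that disaccharide's share can rise in small samples, though this alone is unlikely to explain your spread.

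Start with the data you have. Inspect the integrations and recalculate composition using only peaks above ten times the noise in all five mice. If agreement improves, detection is a large part of it. Then plot the results against cell number and sort day. Less per cell in smaller samples suggests losses, more suggests background, and grouping by day suggests the preparation, although five mice can only give hints.

Before the next litter, dilute a whole-lung pronase digest to match your sorted-cell signals, and to fivefold above and below. Take triplicates through the protocol alongside process blanks and collection buffer with sheath fluid. Also dilute a finished heparinase digest to those levels. Scatter in both series points to the LC-MS, while scatter only in the first points to cleanup. Inject any internal standard alone too, since its background may vary with lot and instrument. If it gives an analyte peak, reduce the spike or try another lot, subtract the remaining background, and report signals indistinguishable from that blank as not detected.

For losses, try low-bind tubes and replacing DEAE and desalting with washing and digestion on one 3 kDa filter. For sensitivity, use AMAC labelling with MRM and a smaller final volume. Keep dissociation time and enzyme lot fixed, avoid heparin, recount after sorting and balance genotypes across days.

If replicates still vary by more than about 20%, pool two or three mice per sample, or as many as the dilution test requires. I would not interpret the current spread as biological.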